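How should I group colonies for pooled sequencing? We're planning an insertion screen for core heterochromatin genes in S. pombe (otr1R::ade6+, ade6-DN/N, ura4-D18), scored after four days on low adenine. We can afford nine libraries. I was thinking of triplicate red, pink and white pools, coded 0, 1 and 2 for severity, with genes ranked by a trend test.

Best answer: A trend test presumes that your visible categories follow the order of the underlying defect. If total failure lands in the middle category, the test rewards genes that do something else.

That can happen here because of the endogenous ade6 allele. Complete loss, as in clr4∆, looks nearly white with ade6-m210 but can be clearly pink with ade6-DN/N. Core genes would then show little trend, while chaperone or transcription mutants, whose extra whiteness is unexplained, could top your list.

Experience differs among labs, so before fixing the bins, plate your parent and a same-allele clr4∆ under screening conditions. If clr4∆ is pink, make triplicate pools of parent-like, clr4∆-like and whiter colonies. Treat those as unordered categories, analyse the whites separately, and choose candidates for H3K9me2 ChIP by enrichment in the clr4∆-like pools over the red ones.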